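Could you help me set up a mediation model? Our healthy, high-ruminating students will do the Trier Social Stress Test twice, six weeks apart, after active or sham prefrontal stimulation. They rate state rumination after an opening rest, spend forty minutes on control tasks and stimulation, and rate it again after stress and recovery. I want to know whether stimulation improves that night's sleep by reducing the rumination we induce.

Add a rumination rating immediately before the stressor, and check change from both baselines at each visit before fitting anything. On repetition, reliable increases over the opening baseline can nearly vanish even while heart rate, stress and negative affect rise. Perhaps a third of high ruminators may finish reliably lower, but scores can drop before stress begins, hiding a rise. That explanation is unconfirmed for second visits, so check yours. If both comparisons show near-chance increases and no mean rise, test mediation between groups at visit one. Prespecify that fallback and recalculate power.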